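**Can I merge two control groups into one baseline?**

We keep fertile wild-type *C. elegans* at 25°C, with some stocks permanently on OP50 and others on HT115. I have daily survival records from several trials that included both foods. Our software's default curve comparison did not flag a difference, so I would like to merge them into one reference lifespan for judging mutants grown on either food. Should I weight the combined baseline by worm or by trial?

First establish whether the foods can be merged at all. The default comparison is usually logrank, which works best when the ratio of death rates stays constant. At 25°C, food mainly affects deaths before about day 10 of adulthood, and later deaths can cancel the signal. A gap of a day or two in mean lifespan could go undetected, then reappear as a false mutant phenotype against your mixed baseline.

Reanalyze with the generalized Wilcoxon test, which emphasizes early deaths, using R's survival package:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = controls, rho = 1)`

Label this as post hoc, keep the logrank result in your report, and confirm any difference in a fresh trial with the test chosen beforehand. Plot daily mortality on a log scale to see whether an early gap recurs across trials.

Then estimate the difference in Kaplan-Meier mean lifespan. Consider merging only if its confidence interval excludes any difference that would matter for your mutants. Until then, compare each mutant with concurrent controls on its own food.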